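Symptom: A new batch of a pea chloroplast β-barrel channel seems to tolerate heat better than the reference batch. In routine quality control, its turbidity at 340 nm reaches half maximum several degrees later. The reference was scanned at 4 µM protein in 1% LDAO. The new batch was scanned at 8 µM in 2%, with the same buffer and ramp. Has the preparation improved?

Possibly not. Equal detergent-to-protein ratios do not make scans comparable. Doubling both concentrations can raise the midpoint, apparently because added detergent protects more than added protein harms, even with micelles already plentiful.

Evidence for this is narrow, so test one batch in two ways. Vary protein about fivefold in 1% LDAO, then vary protein and detergent together about eightfold. Run both series, since the midpoint may fall in the first and climb in the second. Finally, rescan both batches at identical protein concentration, detergent concentration and heating rate before judging either one better.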